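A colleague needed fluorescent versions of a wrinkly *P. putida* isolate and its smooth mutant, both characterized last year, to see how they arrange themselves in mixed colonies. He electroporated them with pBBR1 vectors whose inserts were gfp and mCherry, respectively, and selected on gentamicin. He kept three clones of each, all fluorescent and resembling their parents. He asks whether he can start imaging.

Most people would electroporate and pick a few bright clones, just as he did, and here that is sound.

Delivery becomes a concern when a pBBR1 plasmid carries the diguanylate cyclase gene rup4959 and wrinkling depends on its activity. One laboratory reported that such constructs rearranged after electroporation but not conjugation. A damaged copy could then make a mutant seem unable to wrinkle, which is the reason for triparental mating, curing and reintroduction, and scoring at least 50 exconjugants in those experiments.

His inserts encode fluorescent proteins. They supply no cyclase, and the difference in morphology existed before either plasmid went in. Sharing the pBBR1 backbone is no reason to extend the warning to ordinary labeling vectors. The function he needs from them is also directly visible in the glowing cells.

He can go ahead with these clones. He should freeze stocks, maintain gentamicin selection, and image each strain alone to set exposures and check bleed-through between channels. Then he can mix the cultures at known ratios and spot them for microscopy.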